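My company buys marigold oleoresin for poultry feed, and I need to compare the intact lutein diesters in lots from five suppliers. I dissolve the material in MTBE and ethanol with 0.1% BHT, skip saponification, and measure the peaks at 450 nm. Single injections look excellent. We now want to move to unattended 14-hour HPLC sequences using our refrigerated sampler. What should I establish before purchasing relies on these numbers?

Establish that the esters remain dissolved for all 14 hours, and start with the sampler at 20 °C. Refrigeration can cost the closely related zeaxanthin dipalmitate something like a tenth of its response each hour, apparently through crystallization, even with MTBE present. A good lot injected late could therefore be rejected. Keep the BHT for oxidation, but do not expect it to help solubility.

Lutein diesters need their own test, because that rate may not carry over. Prepare your strongest sample freshly, load it, and inject at once and then hourly through a whole sequence. For every peak, fit a line to area versus hours and calculate 100 × slope / intercept to obtain hourly percentage drift.

Falling diesters alongside steady free lutein suggest precipitation. Check by mixing the vial at room temperature and injecting again. If the area returns, use a more dilute preparation, a slightly warmer tray, or as much extra MTBE as peak shape tolerates. With the trend removed, measure repeatability and set separate acceptance limits for drift and scatter.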